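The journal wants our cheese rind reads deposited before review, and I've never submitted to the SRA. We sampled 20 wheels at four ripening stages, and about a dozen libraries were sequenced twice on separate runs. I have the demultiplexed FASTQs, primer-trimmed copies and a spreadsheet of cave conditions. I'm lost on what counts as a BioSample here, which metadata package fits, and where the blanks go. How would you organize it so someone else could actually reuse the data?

Count each wheel at each stage as one BioSample, giving 80 if you sampled every wheel four times.

1. Create one BioProject and choose the MIMARKS survey package for human foods.
2. Add wheel ID, stage, ripening days and cave conditions with units as attributes. NCBI rejects samples differing only by name.
3. Register blanks as separate BioSamples in that project, labeled by control type and extraction batch.
4. Upload the untrimmed, demultiplexed FASTQs, giving primers in the design description.
5. Give resequenced libraries two rows under the same BioSample, with unique library IDs and a note identifying them as repeats.

Put your trimming commands and a sheet linking files, samples, batches and runs on Zenodo. You can hold the SRA release until publication, but reviewer links show only metadata, so check whether the journal needs public reads.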